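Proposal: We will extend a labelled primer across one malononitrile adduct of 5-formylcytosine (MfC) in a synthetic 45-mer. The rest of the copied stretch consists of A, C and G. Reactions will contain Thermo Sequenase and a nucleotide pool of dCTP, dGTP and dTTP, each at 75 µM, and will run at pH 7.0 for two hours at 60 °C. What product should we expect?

Review: A template base that accepts two partners can be troublesome, because one of them may go in readily and yet leave an end that is difficult to extend. MfC is such a base. At this pH, Thermo Sequenase inserts either A or G opposite it and pauses after A, which is why a complete mix reads through better with less dATP and more dGTP.

That pause requires dATP, however, and your pool contains none. Nor does the reaction need any, since there is no T to copy.

Expect G opposite the adduct and extension to full length, although insertion there is slow and some strands may not finish. With no competing A, there is no ratio to adjust. Keep the three nucleotides at equal concentrations and proceed as proposed.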